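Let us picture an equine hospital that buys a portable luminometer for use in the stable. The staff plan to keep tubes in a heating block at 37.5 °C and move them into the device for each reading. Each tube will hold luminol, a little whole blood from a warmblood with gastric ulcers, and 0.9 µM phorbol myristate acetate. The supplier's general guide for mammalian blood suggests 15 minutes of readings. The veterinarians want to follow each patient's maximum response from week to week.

Ask yourselves what the word "maximum" means here. The device will report the largest number it saw, even if the reaction was only getting started. We know that blood from such patients, with this stimulant dose in a laboratory assay, takes around 50–60 minutes to peak. We do not know whether the cells or the conditions make it so slow. The peak can come just as late on a portable device, and moving tubes around a cold stable might shift it.

Now imagine a horse whose response is equally large in two successive weeks, but slower in the second. At 15 minutes you could record a loss of function that never occurred.

So let the curve tell you when to stop. Take your first few samples, each with a buffer control, and read them in the stable every 5 minutes for 90–120 minutes. Set the routine from the slowest one. Begin with 90 minutes in place of the supplier's 15, and accept a weekly maximum only after the light has clearly dropped.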